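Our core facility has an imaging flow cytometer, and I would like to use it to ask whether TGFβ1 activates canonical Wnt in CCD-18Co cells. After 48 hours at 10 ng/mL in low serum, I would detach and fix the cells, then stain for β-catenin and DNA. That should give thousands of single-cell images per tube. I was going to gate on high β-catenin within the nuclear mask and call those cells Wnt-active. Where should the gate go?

No position of that gate will identify Wnt-active cells. Under your conditions, TGFβ increases β-catenin in both nucleus and cytoplasm without activating canonical transcription, so cells would cross it anyway. Imaging them in flow doesn't change that. Other labs' findings are mixed, so check the response in your own stock.

Add a whole-cell stain, and make a cytoplasmic mask by subtracting the nuclear mask from the cell mask. Run a secondary-only tube to get a background for each mask. For every focused single cell, divide the background-subtracted nuclear mean by the background-subtracted cytoplasmic mean. This removes any proportional, cell-wide increase. Compare with vehicle from the same run, keeping both intensities in your report.

Save unfixed cells for AXIN2 qPCR. Use 5 µM CHIR-99021 to show that AXIN2 can rise, and APC knockdown against non-targeting siRNA to show that the ratio can. If either control fails, fix that assay first. If TGFβ raises AXIN2, activation is likely whatever the ratio shows, so confirm with TOP/FOP. If nuclei brighten but neither measure rises, report accumulation without detectable canonical activation.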